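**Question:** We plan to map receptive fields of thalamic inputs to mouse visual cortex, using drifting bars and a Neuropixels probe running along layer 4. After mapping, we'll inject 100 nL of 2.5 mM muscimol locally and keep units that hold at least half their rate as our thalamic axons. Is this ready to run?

**Best answer:** Not yet. Your selection assumes that a drug touches only one of two connected populations. When a blocker reaches both, both losses get credited to its official target. In zebrafish beta cells, prolonged methotrexate hides the folate pathway's contribution, possibly by also inhibiting a neighbouring enzyme.

Your neighbour is the thalamic axon, which might lose cortical feedback or respond to muscimol at its terminals. You could discard most of your inputs as cortical and map only the unusual survivors.

Axonal firing can fall by about 80%, although labs disagree, so measure it yourself. Drop the halfway rule and look for units still firing while nearby cortical cells are almost silent. Average each unit's raw waveform across channels, and look for a brief spike followed by a second peak lasting over 1 ms and covering more than 10 Neuropixels 1.0 channels. Then inject tetrodotoxin (100 nL, 100 µM) into the visual thalamus, which should abolish the remaining spikes of true inputs.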